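Compare something only with its absence, and it collects credit for whatever any similar stuff would have done.

Take mouse marrow cells, cultured for weeks and identified with fluorescent antibodies. Leave the antibodies out and the glow disappears, so you believe the labels. But mast cells in these cultures grab antibodies indiscriminately, probably through their granules. You need a matched, irrelevant antibody to see that.

Or take yeast with faulty lipid synthesis. The membrane-binding protein α-synuclein forms spots in them, while a soluble fluorescent protein doesn't. Something peculiar to α-synuclein? Give the fluorescent protein a membrane anchor, and it forms spots as well. These cells mishandle membrane-bound cargo generally.

In each case, the informative control is a dummy.

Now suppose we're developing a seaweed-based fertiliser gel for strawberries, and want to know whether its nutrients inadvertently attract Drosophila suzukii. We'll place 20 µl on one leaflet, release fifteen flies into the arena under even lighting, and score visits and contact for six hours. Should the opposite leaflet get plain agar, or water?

Again we're asking about one property of something that has several, and all of them can contribute to the difference. The nutrients are our antibody specificity. Being a raised, wet spot on a leaf is our membrane anchor. Water, which can vanish in about an hour, resembles the tube with no antibody. Against it, we might condemn innocent nutrients and reformulate for nothing.

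The analogy can't tell you what flies like. It happens that these flies visit plain agar several times as often as water, and spend far longer on it. Whether they respond to appearance, moisture or odour is unknown, so merely topping up the water may not raise the baseline enough.

Choose agar, with nothing added. Start at 1–2%, check that 20 µl stays raised for six hours, and set it directly opposite the fertiliser. In other arenas, offer agar against water to measure what the dummy does. Blame the nutrients only on evidence that the fertiliser outdraws agar.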